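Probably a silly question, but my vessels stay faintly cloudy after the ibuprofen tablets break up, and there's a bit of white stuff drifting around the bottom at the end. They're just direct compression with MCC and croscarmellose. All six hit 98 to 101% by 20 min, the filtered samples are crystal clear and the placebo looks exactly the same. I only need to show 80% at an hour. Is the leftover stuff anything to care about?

No, that's almost certainly just the MCC and croscarmellose. Neither dissolves in water: MCC stays as fine white particles, and croscarmellose swells into soft fragments. The finest material keeps the medium hazy, while the heavier bits drift around under the paddle.

You've already done the checks that matter. The placebo looks the same, which points to the excipients, and 98 to 101% in clear filtrates means essentially all the ibuprofen is in solution. The test requires the drug to dissolve, and insoluble excipients can stay behind. With all six there by 20 minutes, you're comfortably past 80% at an hour.

Keep filtering as you are, and take the 60 minute sample if that's what your method specifies. A line in the record such as "Slight haze and white residue, also seen with placebo, consistent with insoluble excipients" will cover it for anyone reviewing the run.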